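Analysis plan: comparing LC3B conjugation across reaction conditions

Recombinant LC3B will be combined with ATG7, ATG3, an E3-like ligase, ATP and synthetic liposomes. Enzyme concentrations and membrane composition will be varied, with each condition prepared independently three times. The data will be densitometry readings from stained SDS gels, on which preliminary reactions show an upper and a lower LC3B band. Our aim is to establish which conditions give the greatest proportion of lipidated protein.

Every condition contains ATG7 and ATP, which suffice to AMPylate LC3B whether or not lipidation follows. This soluble species can co-migrate with LC3B-II, making unproductive conditions look productive. The primary outcome will therefore come from fractionated reactions.

Intact liposomes will be sedimented at approximately 180,000 × g for 30 minutes, and supernatants withdrawn promptly and fully. Both fractions will be brought to equal volumes in sample buffer and loaded equally. From background-corrected bands in the linear range, we will compute:

**Lipidation (%) = 100 × lower pellet band / summed LC3B in both fractions.**

The principal control will lack ATG3, preserving AMPylation while preventing conjugation. An ATP-free control is insufficient alone because it yields neither species. Stocks will be precleared, and liposome-free tubes will reveal nonspecific pelleting. A lipid tracer will verify each composition's recovery, with longer spins or flotation where it is poor.

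Since the intermediate's abundance is unknown and may differ between conditions, no fixed correction will be applied. We will report the lower supernatant band's share of total LC3B separately.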